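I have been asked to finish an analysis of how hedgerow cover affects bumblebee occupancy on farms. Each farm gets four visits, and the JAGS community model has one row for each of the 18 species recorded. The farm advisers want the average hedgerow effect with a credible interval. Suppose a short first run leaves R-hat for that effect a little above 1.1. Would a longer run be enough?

Species that nobody saw enter an augmented occupancy model as all-zero records, each with a binary indicator saying whether it belongs to the community. Total richness is the observed count plus those indicators, and that is the quantity I would worry about. For simulated communities fitted in JAGS without predictors, with a Beta(0.001, 1) inclusion prior and unseen species initially excluded, nearly complete surveys often give it enormous R-hat values. Those can outlast a long run when only the final stretch is kept.

Does my model contain any of that? It has 18 rows for 18 recorded bumblebees. Nothing switches species in or out of the list, and total richness is never estimated. I could not start a chain with the unseen species included, because there are none.

So this would be a slightly unsettled regression coefficient, and more sampling is the sensible response. I will extend the chains, look over the traces and effective sample size, and send the advisers the hedgerow effect once the chains overlap and R-hat is close to 1.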